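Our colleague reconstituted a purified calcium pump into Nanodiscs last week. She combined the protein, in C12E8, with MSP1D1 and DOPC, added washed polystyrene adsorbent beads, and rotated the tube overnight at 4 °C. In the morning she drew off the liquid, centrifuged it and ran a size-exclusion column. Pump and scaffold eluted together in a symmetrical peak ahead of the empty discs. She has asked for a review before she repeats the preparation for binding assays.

She can repeat the preparation as it stands.

The overnight step at 4 °C deserves a brief look, because cold assembly causes trouble when methyl-β-cyclodextrin is used to take up the detergent. With that reagent, DOPC gives fewer and less uniform discs in the cold even though it is still fluid. The likely reason is that the detergent is captured faster than chilled lipid can redistribute. Such reactions are best held at about 30 °C for 10 to 15 minutes and then cooled.

Her detergent, however, was removed by beads. They adsorb it gradually over hours, so there is no abrupt capture for the lipid to keep up with. The usual guidance to work above the lipid's phase transition applies, and DOPC meets it comfortably at 4 °C. Her symmetrical peak gives no reason to expose the pump to heat.

She should keep the same ratios, bead load and overnight incubation, then clarify the sample and run the column cold in detergent-free buffer. After confirming both proteins on a gel, she can pool the peak for her assays.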